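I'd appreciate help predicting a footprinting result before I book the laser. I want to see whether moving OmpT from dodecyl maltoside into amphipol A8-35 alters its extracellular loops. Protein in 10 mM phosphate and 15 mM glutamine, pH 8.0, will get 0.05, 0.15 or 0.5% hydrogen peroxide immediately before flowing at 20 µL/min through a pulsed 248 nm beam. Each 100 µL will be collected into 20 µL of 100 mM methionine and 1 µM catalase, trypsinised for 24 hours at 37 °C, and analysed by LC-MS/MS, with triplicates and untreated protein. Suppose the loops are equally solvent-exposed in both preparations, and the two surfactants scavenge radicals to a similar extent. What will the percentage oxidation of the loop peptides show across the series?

Labelling depends on side-chain reactivity, solvent exposure and radical dose. The sequence is identical, and exposure and scavenging are assumed to match, so the laser should label each loop similarly in both surfactants. The peroxide series spans roughly 15, 45 and 150 mM. Higher concentrations generate more radicals, although recombination and scavenging by peroxide make the increase less than proportional.

The main concern is oxidation without the laser. Collecting 100 µL takes five minutes, during which waiting protein sits in peroxide. Most side chains barely react in that time, but exposed methionine does. A rough rate constant of 0.01 per molar per second gives a few percent oxidation at the lowest dose and perhaps 20% at the highest. This could inflate methionine-containing peptides, but equally exposed residues would acquire the same background in both preparations. Untreated protein will not reveal it, so a peroxide-treated, laser-off sample is useful for absolute values.

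Oxidation during the long digestion matters less. Catalase at roughly 0.17 µM after mixing should clear peroxide within seconds to minutes, and about 17 mM free methionine protects the protein meanwhile. Air oxidation should be small, shared by both preparations and visible in the untreated samples.

The loop peptides should therefore show oxidation rising from 0.05 to 0.15 to 0.5% peroxide, probably by less than tenfold overall, with the detergent and amphipol values agreeing within error at each dose. Peptides containing methionine, tryptophan, tyrosine or phenylalanine will generally label most, while unreactive ones may stay near background. Exact percentages will depend on laser fluence and the fraction of solution irradiated.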